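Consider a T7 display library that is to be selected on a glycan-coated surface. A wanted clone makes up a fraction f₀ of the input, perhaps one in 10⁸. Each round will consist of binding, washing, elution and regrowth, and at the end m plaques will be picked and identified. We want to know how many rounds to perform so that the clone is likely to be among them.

Picked plaques are a small random sample of a pool reshaped by every round. While the clone is rare, each round multiplies its share by a net factor. If that factor averages E, then after n rounds f ≈ f₀Eⁿ, and the chance of picking it is 1 − (1 − f)ᵐ. Reaching 10% takes n ≈ log(0.1/f₀)/log E.

A fucose-binding clone on mucin needs six or more rounds to go from 10⁻⁸ to about 0.1. Hence E is at most about (10⁷)^(1/6), or 15. At a steady 15-fold, f is about 1/30,000 after three rounds and 1/2,000 after four. With m = 50, the chances of detection are roughly 0.2% and 2.5%. A successful selection would thus appear blank.

The factor need not be steady, and it is not established for other binders or glycans. Find n for your protocol by diluting a known binder into insertless phage at several ratios, including f₀, and following it by plaque PCR each round to about 10%. Unknown clones may be slower. Plan at least six rounds, taking eight as a working length unless the control demands more.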